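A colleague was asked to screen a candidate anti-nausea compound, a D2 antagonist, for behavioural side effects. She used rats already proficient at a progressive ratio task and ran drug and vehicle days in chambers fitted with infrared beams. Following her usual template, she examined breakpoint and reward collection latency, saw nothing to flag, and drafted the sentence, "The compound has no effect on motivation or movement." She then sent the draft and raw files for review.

Analyse the beam records before making any claim about movement. Both measures in the draft come from highly practised, cued behaviour, which can stay intact under dopamine blockade that reduces spontaneous activity. A rat may fetch its pellet promptly and move much less the rest of the time.

For each session, divide front, rear and magazine counts by elapsed minutes, since quitting times vary. Then estimate the paired difference from vehicle in each zone. Lower rates throughout would suggest general motor suppression, whereas lower rates only beside the response panel would suggest reduced engagement.

If rates are down, the sentence should read, "The compound reduced activity without detectably changing trained performance at this dose and delay." That would not establish brain entry, because peripheral effects can also quieten an animal. Test a longer delay before a higher dose, as breakpoint effects may emerge later.

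This pattern has only modest support, from mice. Running a familiar D2 antagonist with its own vehicle days would help show whether it applies to these rats.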